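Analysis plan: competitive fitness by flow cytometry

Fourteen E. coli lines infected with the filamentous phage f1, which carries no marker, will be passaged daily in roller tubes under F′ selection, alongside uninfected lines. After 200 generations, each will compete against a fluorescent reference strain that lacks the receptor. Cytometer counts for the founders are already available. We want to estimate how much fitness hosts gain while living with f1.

Every passage must include about 1% uninfected founder cells, grown anew from the freezer, in infected and control lines alike. Calculate the number to add as transferred cells divided by 99. Selecting F′ alone may leave most lines phage-free, and a strong competitor need not still be infected. To establish which fitness estimates describe life with f1, spot cell-free filtrate on founder lawns every fifth passage and before competition, then examine negative lines by PCR. The fraction f1 requires is uncertain, so first try several, including zero, and adopt the lowest that retains it.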